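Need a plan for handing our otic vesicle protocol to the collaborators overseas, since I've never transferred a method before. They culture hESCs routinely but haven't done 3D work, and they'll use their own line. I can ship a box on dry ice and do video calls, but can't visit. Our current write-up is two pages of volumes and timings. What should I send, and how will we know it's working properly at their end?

Send an expanded protocol, your critical reagents and a cell line that works for you, if agreements allow. Running that line beside theirs separates technique problems from line differences. Start the transfer agreement and import paperwork now.

Have a colleague watch you do a run and write down everything your two pages omit, including starting confluence, exact plates, reagent lots, stock preparation and Matrigel handling. Add daily photographs of good and failed aggregates, plus short videos of seeding, medium changes and transfers.

Ship enough tested BMP4, FGF2, small molecules and Matrigel for three runs, with antibodies. Send fixed reference samples separately, unfrozen. Use a courier that replenishes dry ice, and ship early in the week.

Have them practise aggregation first, then test your BMP4 dose on their line alongside half and double. With your lot, it will probably carry over. Give them a day 3 target for outer epithelium thickness too, averaging three points on ten aggregates. More BMP4 thins it. About 36 µm is a guide for 3,500-cell aggregates in E6, but may not hold everywhere, so check it against your own good runs. Run in parallel yourself and compare pictures on weekly calls.

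Agree on checkpoints beforehand: single smooth aggregates after two days, TFAP2A and E-cadherin positive surface epithelium around day 6, PAX8 around day 12, and vesicles with PAX2, PAX8 and SOX2 by about days 18 to 25, adjusted to your timings. I'd call it transferred after three independent runs within your usual range for the fraction of aggregates bearing vesicles. Only then should they switch to local reagents, one at a time. BMP4 potency can differ greatly between lots and suppliers, so they should titrate each new one from 0 to 20 ng/ml against that thickness.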